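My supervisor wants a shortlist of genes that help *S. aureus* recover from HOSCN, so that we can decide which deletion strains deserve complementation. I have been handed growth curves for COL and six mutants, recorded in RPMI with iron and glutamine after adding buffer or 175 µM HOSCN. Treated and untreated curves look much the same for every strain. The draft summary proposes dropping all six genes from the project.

I cannot rank recovery when nothing had to recover. Even the parent never paused, which is what I should expect of COL in supplemented RPMI. It is natural to suppose that a thiol-poor medium gives HOSCN its strongest effect, but this strain is more readily inhibited in LB. There, roughly 135–250 µM costs it an hour or two of growth.

Before discarding any gene, I will give the parent 250 µM in each medium from one freshly quantified batch. A stall confined to LB implicates the medium, whereas no stall anywhere sends me back to the stock. This check is worthwhile because the medium effect is unexplained and thinly documented.

Next I will titrate three independent LB cultures at an OD540 of 0.5, using volume-matched doses of 0, 95, 135, 175, and 250 µM and four hours of readings. Once I have a dose that delays the parent without reducing viable counts, I will retest the mutants. Those with reproducibly longer delays than the parent, each measured against its own buffer control, go on the shortlist.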